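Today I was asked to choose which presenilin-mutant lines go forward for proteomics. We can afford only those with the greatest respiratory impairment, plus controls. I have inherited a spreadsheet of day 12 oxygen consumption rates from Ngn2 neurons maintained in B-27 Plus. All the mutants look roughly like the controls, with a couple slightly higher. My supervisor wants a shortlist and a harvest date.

I could sort the spreadsheet, but I might just be ranking noise. These cells had plenty of antioxidant support, which can disguise a loss of spare capacity. They were also young. Day 12 can suffice when miR-9/9* and miR-124 accompany Ngn2, but ours may need until day 20.

The shortlist therefore has to wait for fresh cultures. On day 5, I will remove doxycycline and transfer every line, controls included, to 2% B-27 minus antioxidants, feeding every third day. That condition will determine the ranking. If controls deteriorate, I will shorten the withdrawal equally for all lines.

On days 12 and 20, I will calculate maximal over basal respiration after subtracting the rotenone/antimycin-resistant rate from each. Nuclear counts and maturation markers should keep me from selecting lines that are merely dying or lagging.

The antioxidant explanation is unproven and other groups' findings conflict, so I need complete B-27 sister wells to check it here. If a deficit repeats across inductions, I will harvest those lines at the age and in the medium that revealed it.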